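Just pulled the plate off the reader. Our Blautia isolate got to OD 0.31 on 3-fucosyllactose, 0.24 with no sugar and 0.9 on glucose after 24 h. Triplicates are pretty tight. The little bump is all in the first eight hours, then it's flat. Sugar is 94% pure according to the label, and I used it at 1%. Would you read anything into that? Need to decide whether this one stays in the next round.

I wouldn't count that as growth on 3-fucosyllactose, and I'd drop the isolate if the next round is for users in this medium. At 1%, your preparation contributes up to 0.06% impurities, probably including lactose or fucose. That could readily give an extra 0.07 OD, and an early bump followed by a plateau fits a small amount of easy sugar running out. Tight triplicates can't distinguish that from real use.

If you'd be sorry to lose the strain, do this before deciding:

1. Keep the plate incubating to 48 or 72 hours, provided it has stayed anaerobic, since fucosyllactose use can follow a long lag.
2. Run spent and uninoculated medium on TLC or HPLC with 3-fucosyllactose, lactose and fucose standards. Loss of minor sugars with the main spot unchanged supports the impurity explanation, although TLC will miss slight consumption.
3. Check the certificate of analysis, since some of that 6% may be water, and grow the isolate on the listed sugars at matching concentrations. If those aren't given, try 0.06% lactose.
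4. If it still looks negative, try a second basal medium, such as yeast-Casitone, with its own controls. A medium can hide oligosaccharide use despite good growth on glucose, though that may not apply to Blautia.

Keep it only if you see growth beyond the impurity bump or clear loss of 3-fucosyllactose. If you drop it on this plate alone, record it as "undetermined". Add that impurity control to the next round anyway, because other isolates are likely to show the same bump.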